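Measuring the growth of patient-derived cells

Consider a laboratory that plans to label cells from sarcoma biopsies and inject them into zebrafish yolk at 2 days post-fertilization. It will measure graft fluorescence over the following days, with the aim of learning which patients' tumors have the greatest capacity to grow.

Graft growth depends on the site as well as the cells. Ewing sarcoma cells almost disappear in yolk yet expand in the perivitelline space, so a shrinking graft need not indicate an indolent tumor.

Biopsies may behave differently, and laboratories' results vary. Start by grafting both sites at one temperature and imaging daily, since endpoints can conceal a reversal. Report final/initial burden, or peak/initial and final/peak if it peaks. Dexamethasone prevents B16 melanoma's late drop in yolk and is worth trying first for similar losses. If only perivitelline grafts grow, use that site.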